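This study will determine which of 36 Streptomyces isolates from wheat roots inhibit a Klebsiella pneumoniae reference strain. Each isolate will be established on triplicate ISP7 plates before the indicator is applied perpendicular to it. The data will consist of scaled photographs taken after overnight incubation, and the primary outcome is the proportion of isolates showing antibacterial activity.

Activity will be assessed along the entire indicator streak, because growth adjoining a producer can coexist with inhibition farther out, and scoring only the initial gap would undercount active isolates. Test plates and matched producer-free controls will be swabbed uniformly at 0.5 McFarland, and controls must grow evenly. Segments with no growth, or thinning beyond control variation, will be measured as end minus start distance from the producer and totaled separately. Isolates showing distant inhibition will be retained and retested. A 0 mm gap will count as negative only when no segment differs from the controls.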